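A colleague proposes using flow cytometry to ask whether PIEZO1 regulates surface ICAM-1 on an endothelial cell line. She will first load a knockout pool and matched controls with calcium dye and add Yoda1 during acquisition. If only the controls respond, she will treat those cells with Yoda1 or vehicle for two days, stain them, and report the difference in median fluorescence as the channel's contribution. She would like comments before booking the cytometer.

The knockout belongs in the staining experiment too. In MDA-MB-468 breast cancer cells, a pooled knockout eliminates Yoda1's calcium signal without fully reversing later vimentin and E-cadherin changes. Laboratories see different outcomes, often including loss of slow effects, so she should assume neither result for endothelial ICAM-1.

She should compare the Yoda1-versus-vehicle shift between populations and count only the eliminated portion as PIEZO1's contribution. Any remainder stays unassigned, with validated null clones the first thing to try before declaring it off-target. Book time for all four groups, dosed together and stained on day two.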